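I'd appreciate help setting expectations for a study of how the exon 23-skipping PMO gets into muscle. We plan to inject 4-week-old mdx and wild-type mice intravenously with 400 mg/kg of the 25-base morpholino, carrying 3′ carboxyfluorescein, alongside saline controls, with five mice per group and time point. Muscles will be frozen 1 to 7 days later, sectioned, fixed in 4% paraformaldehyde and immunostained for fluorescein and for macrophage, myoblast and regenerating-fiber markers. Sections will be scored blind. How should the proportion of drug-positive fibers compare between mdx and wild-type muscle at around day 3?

I start from the fact that a PMO is uncharged, crosses intact muscle membranes poorly and is cleared by the kidneys within hours. At four weeks, mdx muscle is undergoing vigorous necrosis and regeneration, so it offers leaky lesions, macrophages that retain drug, and myoblasts that can carry it into fibers as they fuse. Wild-type muscle has few such routes.

Could processing hide the difference? Morpholinos crosslink poorly with formaldehyde, so some free drug may wash out of sections. By day 3, however, I am mainly looking for retained intracellular material after a very large dose. Losses would have to be nearly complete to erase the contrast, and dimming is more likely. I also consider autofluorescence and nonspecific antibody binding in necrotic fibers, but saline-treated mdx sections will reveal both and set the threshold.

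I therefore expect a clearly higher proportion of drug-positive fibers in mdx muscle at day 3, with wild-type fibers at or near background. The mdx signal should be patchy and vary between muscles, concentrated in clusters of small regenerating fibers, often in their central nuclei, with positive macrophages nearby. Many intact mdx fibers will remain negative, so the exact percentage will depend on how much muscle was regenerating around the time of injection.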